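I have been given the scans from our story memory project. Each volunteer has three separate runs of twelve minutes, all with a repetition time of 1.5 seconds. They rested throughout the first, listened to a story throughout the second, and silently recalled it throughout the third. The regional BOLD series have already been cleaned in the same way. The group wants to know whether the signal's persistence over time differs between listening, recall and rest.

Would these exponents need a special baseline? They would if I had to assemble each condition from pieces a few seconds long, since that tends to lift task values towards those of similarly cut rest. Here, though, each condition fills an unbroken run, so nothing gets joined. Ordinary detrended fluctuation analysis will do. I will cumulatively sum each demeaned series, detrend it within windows, and fit log root-mean-square residual against log window size over a shared straight range. Then I will compare the three intact runs directly in each region.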